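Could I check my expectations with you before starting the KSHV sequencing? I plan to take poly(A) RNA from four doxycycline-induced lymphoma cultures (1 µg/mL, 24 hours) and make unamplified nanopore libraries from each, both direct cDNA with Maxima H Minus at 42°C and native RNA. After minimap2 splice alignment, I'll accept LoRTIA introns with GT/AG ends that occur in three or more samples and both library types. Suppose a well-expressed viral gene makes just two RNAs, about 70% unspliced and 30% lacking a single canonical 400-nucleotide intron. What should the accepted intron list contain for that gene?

I'll follow the two RNAs from the cell to the pore. After 24 hours of induction, each culture holds cells at different stages of reactivation, so the 70:30 ratio may shift somewhat, but a well-expressed gene should supply plenty of both forms. Once the cells are lysed in denaturant, splicing stops. An RNA might break during handling, and poly(A) selection would then keep only its 3′ portion. That reduces coverage of an intron far upstream, but it cannot create a junction.

The unspliced RNA's most vulnerable moment comes during reverse transcription. At 42°C it retains some folding, and the enzyme can jump between short repeats, leaving a cDNA with a gap that resembles an intron. Such jumps can recur at the same place in every culture, and a few may have GT/AG ends, so those two filters alone would not fully reassure me. In the native library, though, the RNA strand itself passes through the pore. Even if a cDNA strand is made to stabilise it, that strand is not read, so a template switch cannot gain support there.

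Could the pore or the aligner invent the same gap in both libraries? Nanopore deletions are mostly a few bases long, and although noisy alignment can nudge a real boundary, a false junction would need canonical ends, identical coordinates, recurrence across cultures and support from both chemistries. I think that is unlikely. Meanwhile, the real junction should appear in roughly three of every ten reads spanning the site, so even a few dozen spanning reads per library should recover it.

I would expect exactly one accepted intron for that gene, the canonical 400-nucleotide GT/AG intron, probably in all four cultures and both library types. The unspliced majority adds no entry and appears as reads running continuously through that interval.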